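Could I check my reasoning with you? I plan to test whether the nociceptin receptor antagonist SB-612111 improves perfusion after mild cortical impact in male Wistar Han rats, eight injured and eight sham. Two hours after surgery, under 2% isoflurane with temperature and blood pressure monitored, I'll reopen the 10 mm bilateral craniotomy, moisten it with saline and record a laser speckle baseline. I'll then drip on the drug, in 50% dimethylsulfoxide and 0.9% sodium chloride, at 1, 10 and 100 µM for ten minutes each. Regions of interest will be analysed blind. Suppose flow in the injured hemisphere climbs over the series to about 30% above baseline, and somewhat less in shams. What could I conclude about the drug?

My main concern is what else arrives with the drug. Topical dosing works when the carrier resembles cerebrospinal fluid and leaves the vessels undisturbed. At 50%, dimethylsulfoxide (DMSO) is about 7 M, grossly hyperosmolar, and able to dilate surface vessels and disturb membranes. Your baseline is under saline, so solvent and drug start together. Since flow scales roughly with the fourth power of radius, widening resistance vessels by only about 7% could give your 30%. DMSO could plausibly do that even after dilution across intact dura. Ascending doses also track cumulative solvent exposure and time since injury, so a steady climb needn't be a dose response.

Speckle imaging also assumes that the tissue's optical properties stay constant. Concentrated DMSO dehydrates and optically clears tissue, including dura, which can change the flow index without a matching change in perfusion. This is probably secondary to dilation, but could add to it.

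The shams don't remove either effect. Injured cortex has a leakier barrier, altered vascular reactivity and probably a lower baseline. The same absolute rise of 21 units would be 30% from a baseline of 70 and 21% from a baseline of 100, reproducing your pattern without any receptor involvement.

You could therefore conclude only that the speckle signal rose during exposure to the mixture, and I would expect vehicle alone to reproduce much of that rise. To test SB-612111, reduce DMSO to about 0.1% in warmed artificial cerebrospinal fluid, or as low as solubility allows, dropping the top dose if necessary. Keep that concentration constant through the baseline and every dose, and add injured and sham groups given vehicle alone on the same schedule. A rise beyond that in time-matched injured vehicle controls would support a drug effect on perfusion.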